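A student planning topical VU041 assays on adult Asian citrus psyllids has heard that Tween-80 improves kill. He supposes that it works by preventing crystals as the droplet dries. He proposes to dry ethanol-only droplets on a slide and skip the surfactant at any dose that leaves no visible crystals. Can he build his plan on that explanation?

**1. What produces the mortality he will measure?**

Compound and vehicle together produce it. With 0.01% Tween-80, topical VU041 is over ten times as potent, and without it the compound can seem inactive.

**2. Is crystallization the reason?**

It may be, but Tween-80 might instead improve spreading and uptake on waxy surfaces. A crystal-free slide therefore cannot show that surfactant is unnecessary.

**3. What should he build on?**

He should rely on the established benefit, which holds under either explanation, and put 0.01% Tween-80 in all doses and controls.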